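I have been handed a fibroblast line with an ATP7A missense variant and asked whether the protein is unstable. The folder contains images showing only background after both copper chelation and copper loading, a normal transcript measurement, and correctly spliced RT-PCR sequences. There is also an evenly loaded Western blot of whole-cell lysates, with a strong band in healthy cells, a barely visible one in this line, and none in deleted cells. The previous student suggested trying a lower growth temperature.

Could the protein simply be spread too thinly to see? That happens when ATP7A fails to gather in the Golgi, and it would be my first thought if I had only blank images and normal RNA. But dispersed protein still gives a normal band, and this band is barely visible. The protein really is depleted, so instability is a sensible reading.

I will follow the suggestion, growing cultures at 30 °C and 37 °C and comparing them on one blot. More protein at 30 °C would support a folding defect.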